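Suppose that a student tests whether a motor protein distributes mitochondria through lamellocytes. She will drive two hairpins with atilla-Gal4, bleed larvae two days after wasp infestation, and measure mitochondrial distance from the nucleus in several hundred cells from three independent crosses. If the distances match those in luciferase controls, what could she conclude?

Undersampling is the obvious objection, but with this replication a large shift is unlikely to be missed.

The weak point is the short interval between switching on an inhibitor of synthesis and measuring function. Protein outlasts its message, so an unchanged cell may be an undepleted one. Because atilla-Gal4 starts during differentiation, motor made beforehand could probably still carry mitochondria. She could not conclude that it is unnecessary.

She should repeat the experiment with Tep4-Gal4. This progenitor driver is also active in lamellocytes, exceeds atilla-Gal4 there in reporter output, and depletes protein without doing so in nearby plasmatocytes. A parallel frl, Rac2 or Cdc42 knockdown should give stellate lamellocytes if the system is working. WAVE or Arp2/3 knockdown cannot serve, as it leaves their shape normal.

The motor's own depletion still needs checking. She should stain for it, and trust a negative result only if signal largely disappears from lamellocytes while persisting in plasmatocytes on the same coverslip.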